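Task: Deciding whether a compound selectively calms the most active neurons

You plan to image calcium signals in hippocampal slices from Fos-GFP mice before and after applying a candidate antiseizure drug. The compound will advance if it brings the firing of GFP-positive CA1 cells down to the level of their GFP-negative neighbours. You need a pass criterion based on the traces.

First measure ΔF/F per electrically recorded spike in both populations, across several animals, under assay conditions with and without drug. Equal fluorescence could otherwise pass a compound while positive cells still fire faster. After induction, these cells give smaller peaks for the same spikes in young mouse slices with Cal-590 dextran at room temperature. Other preparations need checking.

Accept a shared scale only if the calibrations closely agree. If they differ, rescaling is an unproven first option. Without calibration, label the result a fluorescence change and decide advancement from electrical spike counts.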